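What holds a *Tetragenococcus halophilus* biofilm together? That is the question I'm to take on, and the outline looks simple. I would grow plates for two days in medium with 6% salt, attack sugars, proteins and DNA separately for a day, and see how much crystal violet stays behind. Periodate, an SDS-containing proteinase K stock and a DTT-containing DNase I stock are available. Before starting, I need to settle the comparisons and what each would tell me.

My outline assumes that staining can only fall or stay level. Here, though, periodate raises it, and so does proteinase K with SDS. Since the reading combines how much stays attached with how well it takes dye, I mustn't translate either rise into "more biofilm" or "none of that polymer."

DNase I is my choice for a decrease. After 48 static hours at 30°C in salted MRS, I'll put 10 µl straight into each of its wells and leave it for 24 hours. The stock is 1 mg/ml in 0.1 M Tris with 1 mM DTT.

Next come the controls. Against bare Tris, I'd be changing enzyme and additive together, so every reagent needs a partner containing everything except the active ingredient. That also gives me a useful check: if protease wells exceed their partners on the same plate after blank correction, the enzyme itself is increasing the stain.

Even the decrease needs careful wording, as these films are still growing and could either lose material or gain it more slowly. I'll write it up as lower staining with DNase I.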